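When does a silent measurement mean that nothing happened? Saturation transfer NMR maps where a sugar chain touches a protein, but reports only certain hydrogen atoms with distinguishable signals. A sugar that grips through its hydroxyl groups can be essential and still invisible.

Likewise, corals in the solvent dimethylformamide can keep their colour and tissue while expelling their digestive filaments. Nobody knows why they do this, but a test that waits for bleaching or death calls them unstressed. Both methods demand something beyond the event of interest.

**Exercise**

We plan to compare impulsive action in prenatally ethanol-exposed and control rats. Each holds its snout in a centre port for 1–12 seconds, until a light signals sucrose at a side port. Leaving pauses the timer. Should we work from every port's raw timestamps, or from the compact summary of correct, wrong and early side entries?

**Solution**

The summary also demands something extra, a finished journey, so lapses that stop short will vanish. A rat that withdraws and returns goes unrecorded, like the hydroxyl contact or the stressed but unbleached coral. We could underestimate the impairment or miss it altogether.

Choose the timestamps, and score incomplete responses as a main outcome alongside early side entries. They are about two to seven times as common. Set cutoffs for sensor flicker and disengagement blind to group, then count quick pre-cue returns with no side visit. Divide both counts by each rat's trials, and analyse short and long holds separately, since differences may emerge mainly at long ones.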